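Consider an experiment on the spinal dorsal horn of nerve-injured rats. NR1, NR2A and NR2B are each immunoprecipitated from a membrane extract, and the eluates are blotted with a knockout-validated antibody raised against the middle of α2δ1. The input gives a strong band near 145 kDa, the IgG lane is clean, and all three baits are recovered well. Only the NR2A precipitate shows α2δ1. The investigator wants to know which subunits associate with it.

These blots cannot establish NR2A specificity. An antibody can recognize α2δ1 in the input and with one partner yet miss the pool bound to another, possibly because glycosylation differs. Evidence for this is limited, so check directly. Divide every reduced eluate between replicate blots, each with input and IgG controls. Probe one for the α2 N terminus and another for δ1. Score association when both signals reproducibly exceed IgG, even where the internal antibody shows nothing. Report no detectable association only when every probe is negative despite good bait capture.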